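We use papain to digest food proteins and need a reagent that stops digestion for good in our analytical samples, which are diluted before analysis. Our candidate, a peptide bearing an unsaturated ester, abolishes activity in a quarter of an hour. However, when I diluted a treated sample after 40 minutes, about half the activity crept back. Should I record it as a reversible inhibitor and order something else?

Repeat the dilution after both 1 and 12 hours of contact before you classify it. A mild Michael acceptor can block an enzyme quickly in a complex that still dissociates, then take hours to bond permanently. The speed at which activity disappears cannot tell you when that step is complete.

Incubate 100 nM papain with 500 nM compound. For each duration, age a solvent control and known reversible and irreversible inhibitors alongside it, so that papain's own decay is not counted as inactivation. Dilute 100-fold into substrate at about five times Km, and divide each final rate by that of the matching solvent control.

If that fraction stays near half, call the compound reversible over 12 hours. If it sinks towards zero, provisionally call it a slow irreversible inactivator, and hold your samples longer before diluting them. Check for upward curvature and for an adduct that survives high collision energy in native mass spectrometry after free compound is removed.

Timing differs between enzymes, so confirm that papain and the reagent survive overnight, and add time points if recovery is still dropping.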